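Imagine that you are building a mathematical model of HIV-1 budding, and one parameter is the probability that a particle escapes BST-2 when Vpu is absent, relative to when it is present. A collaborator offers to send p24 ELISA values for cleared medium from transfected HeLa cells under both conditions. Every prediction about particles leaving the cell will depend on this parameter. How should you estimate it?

You will be tempted to divide the reading without Vpu by the reading with it. But your model counts particles, and that assay also counts free antigen. In these cells, the difference is about 5–8-fold in medium and can be about 20-fold in pellets. The first would put relative escape at roughly 12 to 20 percent, and the second at 5 percent, so your predictions could move severalfold.

It may be that less of the antigen is pelletable under restriction. It may instead be that transfection was unequal, or that some of the small pellet went missing. Results also vary from one laboratory to another, so you cannot borrow a correction factor. Have your collaborator check these particular cultures.

First, they should clear both media at 800 g for 8 minutes and set aside some of each as input. Next, they spin equal volumes at 23,000 g for three hours. They then put input, pellet and remaining liquid through a single ELISA in matched buffer.

When the numbers arrive, convert them to amounts for the same starting volume and do the addition. Pellet plus remainder should equal input. If it doesn't, recovery or assay interference needs fixing before you fit anything.

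Now divide pellet by input to get a fraction, f, for each condition. Multiply the medium ratio, with Vpu over without, by f with Vpu over f without. That is the pellet ratio, and its reciprocal estimates relative escape, provided the cultures made similar amounts of p24. So ask for cell-associated p24 too, and compare total production.

Notice that the fractions can push the answer either way, which is why the medium value cannot even serve as a bound. Once the amounts balance and production is comparable, put the pellet-based estimate into your model, and report both ratios with recovery if they differ.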